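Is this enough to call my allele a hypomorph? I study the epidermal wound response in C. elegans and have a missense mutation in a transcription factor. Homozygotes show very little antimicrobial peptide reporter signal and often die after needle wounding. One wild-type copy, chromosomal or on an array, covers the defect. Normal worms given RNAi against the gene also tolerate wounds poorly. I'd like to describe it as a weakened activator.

Run that RNAi on your homozygotes first, with wild-type and empty-vector controls. If their signal returns, the altered protein is suppressing it, which points to gain of function. A factor jammed in its repressing state can be covered by a good copy, and both jamming and depletion can prevent the induction needed for survival. Score fluorescence separately for that reason.

Then establish the gene's usual role by comparing native target transcripts in wounded and unwounded nulls against wild type. "Hypomorph" is reasonable if confirmed knockdown doesn't revert your allele and it is milder than the null.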